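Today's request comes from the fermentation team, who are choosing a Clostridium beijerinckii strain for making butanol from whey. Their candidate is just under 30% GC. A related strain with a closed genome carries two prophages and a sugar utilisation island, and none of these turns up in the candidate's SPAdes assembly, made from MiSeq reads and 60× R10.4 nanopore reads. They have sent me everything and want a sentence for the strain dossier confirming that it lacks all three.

What would justify that sentence? I need evidence about the organism, and so far I only have a search of contigs. SPAdes starts from the MiSeq graph. Very AT-rich DNA can be poorly represented there, and adding plenty of long reads afterwards need not restore it. A whole island could drop out, even with a deeper, PCR-free library.

I should not assume it has. Experience varies among labs, and hybrids can be almost complete at about 30–68% GC. Losses of a tenth or so are possible at very high GC, but I cannot carry that figure over. I have to measure ours.

The main job is to give Canu only the nanopore reads. About 30× is often enough at low GC, and assembling subsets will show whether size and contiguity have stopped improving. With R10.4 above roughly 40×, Pilon should add little. If I do run it, it cannot correct places without unique MiSeq alignments, so frameshifts there stay suspect.

After setting aside contaminants and duplicated ends, I will work out (long-read length − hybrid length) / hybrid length. An alignment will locate any extra DNA. If nanopore depth is ordinary there while MiSeq depth collapses, library bias is likely.

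I will annotate both assemblies and match elements as nucleotides, so that frameshifts cannot hide them. Split elements and those at contig ends get flagged before I count. The hybrid stays useful, as it may hold a small plasmid that Canu drops.

Finally, I will map the raw nanopore reads onto the closed relative. An element covered throughout is present. For a true absence, I expect no element-specific coverage and, ideally, reads crossing the empty insertion site.

The dossier gets "absent" only if that mapping agrees with the long-read assembly. Until then, my wording is "not detected in this assembly (hybrid SPAdes)".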